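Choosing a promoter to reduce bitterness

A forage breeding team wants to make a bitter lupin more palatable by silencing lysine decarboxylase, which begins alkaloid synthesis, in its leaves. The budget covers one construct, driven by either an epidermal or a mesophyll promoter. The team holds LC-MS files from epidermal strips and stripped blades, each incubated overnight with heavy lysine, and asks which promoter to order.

A choice based on those files could aim the construct at the wrong cells. Lupin epidermis is a major producer, yet hours in medium can leave it almost empty of alkaloids. Before ordering, deliver heavy lysine to unpeeled leaves through their cut stalks, and dissect and freeze them at successive times over one day. Favor the tissue that leads in both quantity and proportion of labeled lupanine, provided its labeled lysine supply does not explain the advantage. Commit once qPCR on fresh tissue places lysine decarboxylase there too, since silencing in an importing tissue would achieve little.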